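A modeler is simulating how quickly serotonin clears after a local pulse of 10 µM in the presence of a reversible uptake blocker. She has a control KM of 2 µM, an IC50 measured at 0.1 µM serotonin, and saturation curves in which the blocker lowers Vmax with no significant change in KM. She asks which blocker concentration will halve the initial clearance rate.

That concentration is the IC50 at 10 µM, which her low-serotonin value may overestimate. During a pulse, transporters queue facing inward behind their slow potassium-bound return step. A blocker preferring that conformation becomes stronger, and imprecise KM estimates can miss the preference.

Let θ = [S]/(KM + [S]), and let Kic and Kiu be the apparent inhibition constants at rest and saturation. Each population contributes in proportion to its share:

v(control)/v = 1 + [I]{(1 − θ)/Kic + θ/Kiu}.

Clearance halves when this equals 2, so 1/IC50 = (1 − θ)/Kic + θ/Kiu.

Her IC50, at θ near 0.05, mostly reflects Kic. The pulse, at θ near 0.83, depends mostly on Kiu. A threefold potency gain would leave a quarter of clearance where she intended half.

She should obtain parallel inhibition curves at 0.1, 2 and 10 µM, with linear uptake and matched preincubation, fit both constants, and let θ change as simulated serotonin falls. The threefold figure rests on little evidence, so her own curves must set the concentration.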